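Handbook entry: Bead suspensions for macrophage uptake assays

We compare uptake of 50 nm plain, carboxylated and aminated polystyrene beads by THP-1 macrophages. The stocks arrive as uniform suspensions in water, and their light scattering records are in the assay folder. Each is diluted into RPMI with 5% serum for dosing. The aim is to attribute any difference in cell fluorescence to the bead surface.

1. Split each dilution, vortexing half and sonicating half. Sonication that suits plain and carboxylated beads can aggregate aminated ones, distorting uptake.
2. Measure both immediately by dynamic light scattering, with a medium blank. Without the unsonicated half, serum can be wrongly blamed.
3. Adopt the gentlest treatment that repeatedly gives one main bead-sized peak and a polydispersity index around 0.2 or lower. Vortexed aminated beads can start mostly single despite near-zero zeta potential.
4. Dose promptly, because they cluster over hours.
5. Recheck whenever conditions change, since the supporting evidence is narrow.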